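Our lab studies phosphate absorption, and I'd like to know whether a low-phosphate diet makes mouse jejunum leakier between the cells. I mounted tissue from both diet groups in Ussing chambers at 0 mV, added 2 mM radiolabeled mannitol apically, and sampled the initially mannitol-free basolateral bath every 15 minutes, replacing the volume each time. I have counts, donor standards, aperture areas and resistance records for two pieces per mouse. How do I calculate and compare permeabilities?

You can divide your absorptive flux by the donor concentration. That calculation misleads when a carrier also moves the measured solute, as with millimolar phosphate, where even a saturated carrier can supply much of the flux and the gradient must be reversed to check. Your tracer is mannitol, which has no appreciable carrier-mediated absorption in jejunum, so one direction is enough.

1. Subtract background and convert counts to amounts using the specific activity of your donor standards.

2. Calculate cumulative transfer at each time. Multiply the receiver concentration by the bath volume, then add the amounts removed in all earlier samples.

3. Plot cumulative transfer against time and fit the straight portion after the initial lag. Confirm that the donor stayed nearly constant and that the receiver remained below a few percent of the donor concentration.

4. Divide the slope by the aperture area to obtain the flux J, and calculate P = J/C. With J in µmol per cm² per second and C equal to 2 µmol per cm³, P comes out in cm per second.

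5. Inspect the resistance records for tears or deterioration, since edge damage adds to the apparent leak. Apply the same exclusion rule to both diets, preferably without knowing the group. Avoid discarding a piece merely for a stable, somewhat lower resistance, which could be the effect you are looking for.

6. Average the two pieces from each mouse so that the animal is the unit of analysis. Compare log permeabilities with Welch's t test, and report the ratio of geometric means with its 95% confidence interval.

A ratio clearly above one for the low-phosphate group would indicate greater paracellular permeability to small uncharged solutes. Word the conclusion that way, because junctions can treat ions differently.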